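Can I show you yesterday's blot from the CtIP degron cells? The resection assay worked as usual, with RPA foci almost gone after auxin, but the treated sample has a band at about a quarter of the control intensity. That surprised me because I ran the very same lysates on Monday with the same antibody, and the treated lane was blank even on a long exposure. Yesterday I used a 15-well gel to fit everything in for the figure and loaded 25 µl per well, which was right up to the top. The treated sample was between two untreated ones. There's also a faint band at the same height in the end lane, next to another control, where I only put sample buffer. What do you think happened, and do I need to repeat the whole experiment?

From your description, control lysate almost certainly spilled into the neighboring wells, and you only need to rerun the gel. The band in the buffer-only lane is the giveaway, and your treated lane could have picked up overflow from both sides. Monday's blank lane and the loss of RPA foci both say that the depletion worked.

Run the same lysates at about 10 to 15 µl per well, or use a 10-well gel if you need the full 25 µl. Rinse the wells, load slowly with gel-loading tips and start the run promptly. Leave a lane of sample buffer between treated and untreated samples, and take a long exposure as well. I'd expect the treated lane to be blank again, and that's the blot to use for the figure.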